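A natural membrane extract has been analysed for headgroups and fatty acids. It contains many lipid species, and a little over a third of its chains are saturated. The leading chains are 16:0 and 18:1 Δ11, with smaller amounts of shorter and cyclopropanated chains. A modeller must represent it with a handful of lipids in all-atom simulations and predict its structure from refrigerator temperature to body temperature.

**1. Most people would first pair the two commonest chains on every headgroup. Why does that fall short?**

It makes half the chains saturated and removes the diversity of lengths and bends that keeps tails fluid. Both changes favour a compact, thick bilayer that may begin to gel when chilled.

**2. How should the lipids be chosen instead?**

Count all chains, however rare, as saturated, unsaturated or cyclopropanated. Match those proportions and the headgroups together, counting four chains per cardiolipin and allowing a lipid with no saturated tail. Then use oleoyl, 18:1 Δ9, for the whole unsaturated class and cy17:0 cis-9,10 for the cyclopropanated class. Although oleoyl is not native here, its double bond lies closer to the middle and creates disorder that can stand in for the omitted chains.

**3. How would the modeller know it worked?**

Laboratories do not all find the same benefit, so a full-composition reference is needed. Compare values and temperature slopes of area, thickness and trans dihedral fraction, with microsecond replicates at the lowest temperature. A departure from linearity at the cold end indicates ordering.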